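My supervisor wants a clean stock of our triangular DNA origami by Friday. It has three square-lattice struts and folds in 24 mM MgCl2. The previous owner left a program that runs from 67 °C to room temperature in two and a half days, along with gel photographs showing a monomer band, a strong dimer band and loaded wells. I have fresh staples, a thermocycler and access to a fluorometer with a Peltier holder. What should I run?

I am tempted to keep the long ramp as insurance, but it may be causing those dimers. Struts like these can finish folding near or above 60 °C, leaving completed triangles to associate for days.

So I will spend tomorrow measuring. With both monochromators at 350 nm and their offset corrected, the fluorometer reports scattering, which should roughly double or more on folding. After denaturing at 67 °C, I will lower the temperature one degree every 30 minutes. The big rises give me my window. Each dwell must reach the plateau, meaning 10–30 minutes for fast steps and around an hour for lingering ones.

Then I will run 67 °C for 15 minutes, pass through that window and chill promptly to 4 °C. If the instrument is unavailable, my provisional window is 65 to 58 °C at 30 minutes per degree, about 4¼ hours overall, though it would miss lower folding.

Short programs have been checked on few designs, so a gel and images of extracted monomers will decide. Unfinished triangles mean revisiting the window and dwells.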